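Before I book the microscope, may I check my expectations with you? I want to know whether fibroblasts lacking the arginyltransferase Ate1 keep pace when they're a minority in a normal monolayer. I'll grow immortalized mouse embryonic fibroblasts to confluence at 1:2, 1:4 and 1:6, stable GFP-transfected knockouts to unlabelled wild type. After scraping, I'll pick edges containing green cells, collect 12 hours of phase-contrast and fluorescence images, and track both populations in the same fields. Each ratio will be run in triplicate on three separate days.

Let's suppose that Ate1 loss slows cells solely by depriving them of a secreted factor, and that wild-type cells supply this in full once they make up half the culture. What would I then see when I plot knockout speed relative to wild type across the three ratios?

The readout is the displacement of green cells relative to unlabelled neighbours sharing the same wound and medium. At 1:2, 1:4 and 1:6, wild-type cells make up about 67%, 80% and 86% of the culture. All three exceed the 50% assumed to supply the factor in full, so adding more wild type brings no further benefit. Knockouts would have to outgrow their neighbours substantially to cross that threshold, which is unlikely during a short growth to confluence.

Only the knockouts carry GFP, so the label could conceivably affect their speed. It would have to slow them by more than the tracking scatter to matter. Stable GFP expression at ordinary levels is usually well tolerated, both populations receive the same illumination, and the supposition makes the missing factor the only defect. This gives little reason to change the prediction.

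If there were no secreted rescue at all, intrinsically slow knockouts should fall behind the edge. However, a confluent sheet can push or pull a minority along, and choosing edges that still contain green cells late in the movie would favour those that kept up. Fields should therefore be chosen at the start. Mechanical assistance could mimic rescue, but would not alter the outcome under the stated assumption.

The expected plot is a flat line at a relative speed of about 1.0 across all three ratios, with no upward trend. That would fit saturated rescue without proving secretion. A knockout-only monolayer would establish the deficit, and treating it with wild-type conditioned medium would test for a soluble factor.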